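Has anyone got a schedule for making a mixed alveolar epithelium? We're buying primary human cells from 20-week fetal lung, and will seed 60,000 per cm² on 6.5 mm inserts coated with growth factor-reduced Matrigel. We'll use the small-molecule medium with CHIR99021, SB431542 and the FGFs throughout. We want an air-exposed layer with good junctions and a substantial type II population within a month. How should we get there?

People often worry about these cells turning spindle-shaped, but that happens in the supplier's standard medium, and you've chosen one that keeps them epithelial.

Your real decision is when to exchange conditions that build a population for conditions that mature it. It's natural to do that as soon as the culture looks complete. But appearance reflects the majority, and any minority that has yet to expand may stay small if the exchange comes first.

Your inserts will look ready at about day 3, when type I-like cells have covered them. Type II cells then increase on top, conceivably because that layer gives them a niche. Going to air at this point would sacrifice part of the population you want. Surfactant staining wouldn't warn you, as nearly all these immature cells express SP-B and pro-SP-C.

Type II cells accumulate better while submerged, so keep both chambers filled well past confluence, feeding every two to three days. Expect roughly 10% HTII-280+ cells during the second week. Remove the apical medium on day 14, and use the cultures on days 21–28, once air has matured their junctions and surfactant production. If pressed, do seven days submerged and seven in air. This is one laboratory's timetable, so for each new lot stain submerged inserts for HTII-280 on days 3, 7, 14 and 21, and set your airlift where the percentage stops climbing.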